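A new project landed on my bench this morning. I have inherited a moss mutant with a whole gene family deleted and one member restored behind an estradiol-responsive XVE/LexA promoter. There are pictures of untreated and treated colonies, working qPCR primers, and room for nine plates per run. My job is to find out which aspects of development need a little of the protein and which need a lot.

Each colony's appearance reflects which activity thresholds its induced expression has crossed. Those crossings can all happen under 1 nM β-estradiol, only twofold apart, so my habitual tenfold dilutions might jump from null to nearly normal and give me no order.

I will therefore spend seven plates on 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM. The remaining two get 5 nM and 1 µM, because mine could be a line that needs far more, and I cannot claim a ceiling or a failure without checking. Any gain in expression or rescue at 1 µM means another titration between 1 nM and 1 µM. The low range has only one construct behind it, so I will shift my doublings to wherever changes appear.

The microscope will set my thresholds, as qPCR may barely detect the lowest inductions. I will score cells and caulonemata at five days, then gametophores at four weeks on ammonium-free medium at unchanged doses.

I still want transgene abundance divided by the summed wild-type family abundance. Expression could level off short of that total, or overshoot enough to impair growth.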